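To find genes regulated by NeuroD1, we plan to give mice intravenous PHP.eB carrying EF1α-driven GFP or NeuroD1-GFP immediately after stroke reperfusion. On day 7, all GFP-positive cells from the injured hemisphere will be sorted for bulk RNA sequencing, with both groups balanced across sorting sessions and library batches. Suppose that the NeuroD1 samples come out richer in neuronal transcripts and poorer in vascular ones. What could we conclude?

A batch effect is the usual first objection, but the balanced processing answers it. Less secure is the assumption that two vectors with different contents mark the same population. When a vehicle must enter through living tissue that both the disease and the payload can alter, keeping the vehicle constant does not guarantee expression in the same cells.

PHP.eB enters through endothelium. After stroke, expect about half of the cells labeled by GFP alone to be endothelial on day 7, against roughly 1% with NeuroD1-GFP, which mostly labels neurons. These sizes rest on limited evidence, and the reason for the shift is unknown. Our sort would thus compare a vessel-rich mixture with a largely neuronal one. The supposed result could appear even if NeuroD1 regulated none of those genes, so it would establish neither a list of targets nor a conversion of vascular cells into neurons.

A reporter-only vector cannot be trusted to show which cells express the real construct, even with an identical capsid and promoter. Before sequencing, map each vector in stroke mice at the intended dose and injection time. Collect brains on days 3 and 7, and co-stain GFP with NeuroD1, CD31, NeuN, GFAP, Iba1 and Olig2. Add independent lineage tracing if conversion is to be claimed. Then compare the same cell type between groups. For endothelium, sort on CD31 regardless of GFP and test for NeuroD1 RNA, because cells that look negative may still express the cargo.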